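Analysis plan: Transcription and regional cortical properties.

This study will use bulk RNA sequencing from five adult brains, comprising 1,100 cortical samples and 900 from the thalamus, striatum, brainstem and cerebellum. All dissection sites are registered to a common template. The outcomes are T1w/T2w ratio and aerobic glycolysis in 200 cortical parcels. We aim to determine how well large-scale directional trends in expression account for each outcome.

All 2,000 samples will enter a partial least squares model predicting standardized (|x|, y, z) from expression, with donor correction applied across structures. Although both outcomes are cortical, early exclusion of other tissue would remove contrasts that help orient the gradients. Cross-validation will set the component count. Cortical selection will occur only at surface projection, after which each outcome will be regressed on parcel-averaged scores. Because the benefit has narrow support and might partly reflect sample number, controls will include a cortex-only model and a whole-brain model subsampled to 1,100.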